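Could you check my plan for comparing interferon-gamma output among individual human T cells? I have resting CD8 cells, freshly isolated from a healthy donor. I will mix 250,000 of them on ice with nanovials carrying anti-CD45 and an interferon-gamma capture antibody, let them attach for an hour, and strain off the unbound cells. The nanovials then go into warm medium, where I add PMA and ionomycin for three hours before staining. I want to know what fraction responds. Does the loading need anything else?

Your loading can go ahead as written. The time to worry is when cells arrive already secreting, as plasma cells do. Crowded together with capture-coated nanovials, they release enough product even on ice to label their neighbors' nanovials permanently. In that case, you add a soluble antibody against the product before mixing and rinse it away before warming.

Your T cells are resting, and they first meet the stimulus after loading and straining. They have essentially no interferon-gamma to release while crowded, so a soluble blocker would have nothing to intercept.

Mix on ice, allow the hour for attachment, and rinse on the strainer. Resuspend in warm medium, stimulate, and rotate gently at 37 °C, then chill and stain. Three hours is a reasonable starting point because these cells need time to begin making cytokine. A short time course will show whether the brightest nanovials are saturating.

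Carry an unstimulated aliquot through the same steps and use it to set your positive gate. Report the fraction of nanovials holding one live cell that exceed it.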